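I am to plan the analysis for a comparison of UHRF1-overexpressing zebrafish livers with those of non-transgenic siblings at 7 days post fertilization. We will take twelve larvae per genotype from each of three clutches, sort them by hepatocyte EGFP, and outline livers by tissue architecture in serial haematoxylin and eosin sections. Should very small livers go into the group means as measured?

Tiny values in an injured group make me ask how the object was recognised. If recognition requires a product of healthy cells, damaged tissue can escape measurement. In this line, Cy3-streptavidin staining of liver biotin disappears by day 7 in transgenics alone, so tracing it would exaggerate shrinkage.

But that error needs a marker to decide what counts as liver, and our boundaries come from anatomy. A hepatocyte with little biotin still has a nucleus and cytoplasm, and still occupies its place in the section. A small outline here means little tissue.

I'll keep the small values. For each larva, I'll sum the liver areas and multiply by the spacing between measured sections. Then I'll plot every volume and compare genotypes with clutch as a blocking factor.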